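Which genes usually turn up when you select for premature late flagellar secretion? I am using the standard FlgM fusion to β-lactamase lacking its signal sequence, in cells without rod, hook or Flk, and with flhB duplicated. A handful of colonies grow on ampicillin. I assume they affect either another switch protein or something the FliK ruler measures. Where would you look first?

Look at secY and fliQ. Duplication hides the ordinary flhB mutants, so roughly half of what remains can be secY (prl) strains, whose Sec channel accepts your intact reporter. That fraction is loosely established, so sort your own colonies by knocking out fliP. Those still resistant are bypassing the flagellum.

For the others, read the fliQ, fliP and fliR sequences. A weakened export pore can let FliK flip the switch, probably because FliK lingers near FlhB. Such mutants need FliK even though they have built nothing for it to measure.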